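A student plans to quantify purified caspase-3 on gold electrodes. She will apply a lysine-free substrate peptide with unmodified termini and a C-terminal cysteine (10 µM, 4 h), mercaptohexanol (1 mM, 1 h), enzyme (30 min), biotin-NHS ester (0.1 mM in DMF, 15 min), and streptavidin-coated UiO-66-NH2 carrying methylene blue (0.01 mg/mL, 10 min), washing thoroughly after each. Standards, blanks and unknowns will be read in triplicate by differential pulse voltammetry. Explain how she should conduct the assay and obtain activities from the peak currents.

Let's follow one peptide. Its cysteine binds gold, mercaptohexanol fills the space around it, and its N-terminus points into solution. If caspase-3 cuts, the outer fragment washes away and leaves a stub with a new amine. Biotin-NHS labels that amine, which then captures a particle carrying methylene blue.

Now we follow a neighbour that escapes cleavage. It has no lysine, but its unmodified N-terminus is already a free amine, so it gets biotinylated too. We have one amine per peptide before cutting and one afterwards. This background is therefore about as large as the intended maximum signal, and washing cannot remove a covalent label. Differences in length or amine reactivity might shift the current slightly, but would not give a dependable calibration. Particles might also stick nonspecifically, although mercaptohexanol and washing should make that minor by comparison.

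As written, we expect high, similar peaks from blanks, standards and unknowns, and she cannot obtain activities from them. She needs an N-terminally acetylated, lysine-free substrate, such as Ac-GDEVDGGGC, so that only cleavage exposes an amine. She can then keep the sequence of steps, rinsing away amine-containing buffers before biotinylation and confirming that no-enzyme and inhibitor-treated electrodes give low currents. We would measure the baseline-corrected methylene blue peak, roughly −0.25 V against Ag/AgCl, subtract the blank, and plot it against standards of known activity incubated for the same 30 min. Unknowns are read from the rising part of that curve and corrected for dilution, with any near the plateau diluted and repeated.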